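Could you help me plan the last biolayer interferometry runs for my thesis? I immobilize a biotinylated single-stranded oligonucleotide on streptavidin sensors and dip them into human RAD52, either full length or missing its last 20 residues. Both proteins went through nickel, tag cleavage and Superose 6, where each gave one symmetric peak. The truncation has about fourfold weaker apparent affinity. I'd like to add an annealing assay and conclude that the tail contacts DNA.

What catches my eye is that you shortened the C terminus and judged uniformity by a sizing column. That single peak could contain both open and closed rings, which also look alike by SDS-PAGE, intact mass and CD. Tail deletions can enrich closed rings, which can bind ssDNA around tenfold less tightly and get no boost from RPA. Your sensors sample the mixture, so a fourfold change needn't mean a lost DNA contact.

This doesn't hold in every lab, and sometimes only closed rings turn up, so start by finding out what you have.

1. Put each protein over Resource S in 25 mM HEPES pH 7.0 with reductant, running from 0.2 to 0.6 M NaCl. Open rings come off earlier.
2. Get electron microscopy class averages for every peak. Your truncation may move the peaks, and mass photometry won't tell open from closed.
3. If you have both forms, fit the absorbance with two Gaussians. From heights A and widths σ, calculate the open fraction, A₁σ₁/(A₁σ₁ + A₂σ₂), and report it for each construct.
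4. Scale up, holding the salt for five column volumes where the first peak appears, around 0.28 M for untagged wild type. Finish the gradient and gel-filter each pool on its own. Rerun stored aliquots to check stability.
5. Repeat the interferometry with open mutant against open wild type. **This is the deciding experiment.** Match ring concentrations by dividing subunit concentration by ten, or by eleven for a closed-against-closed comparison. Treat these as nominal, since monomers and short oligomers can outnumber rings at 10 nM protein.
6. Anneal roughly 70-nucleotide strands with magnesium, with and without RPA. You would miss stimulation with 40-mers. Start near 0.3 nM strands and RPA, and work up from less than one ring per strand, because too much RAD52 inhibits.

If matched rings behave alike, your evidence points to the tail controlling ring opening. If a defect remains, test tail binding to DNA directly, remembering that both effects can coexist. Keep any ring-ratio claim to purified protein, since closure may result from overexpression.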